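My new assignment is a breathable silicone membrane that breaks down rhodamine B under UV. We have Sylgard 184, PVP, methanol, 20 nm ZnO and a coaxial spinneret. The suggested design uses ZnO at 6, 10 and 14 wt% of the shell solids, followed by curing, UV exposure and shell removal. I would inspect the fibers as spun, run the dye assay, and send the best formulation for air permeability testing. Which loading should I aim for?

The stage at which I add ZnO matters more than the choice among these loadings. All three fall in the range that leaves next to no airflow in the finished mat. I would see tidy, bead-free fibers, rinse away much of the catalyst, and discover the blockage only at the final test.

My bet is that the spaces between fibers tighten or close. Perhaps ZnO interferes with the cure and the cores run together when the shell goes, or perhaps it makes cured fibers cling under UV. I can choose a working route without settling that.

I'll leave ZnO out of the spinning solutions, collect at 100 °C and keep the mats there for an additional 24 hours. Three rinses with 5 mL of ethanol will remove the PVP. Several mats will stay plain, because one control can't represent their wide spread in airflow.

Next I'll put each remaining 6 cm mat in 9.1 mL of ZnO in isopropanol and give it two hours of 365 nm light at 5 mW/cm². Some fiber fusion still occurs this way, but more ZnO is retained and airflow usually changes little.

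The working range is 0.108–0.35 mg/mL, or roughly 4–14 wt% nominal. The bottom kills bacteria under UV without speeding dye breakdown, so I need the top. That means less consistent airflow and less than half the tensile strength of a plain mat, so I'll make spares. Pushing to 22 wt% or beyond would give aggregates.

Airflow testing moves ahead of the dye assay. I'll test fully washed mats and controls at 100 Pa, with the 80–180 L/(m²·s) of commercial masks as a reference. Particle filtration will need its own measurement.

I'll start with 0.35 mg/mL, applied to cured and washed mats.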